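Calcein dye enters a gut organoid dark, and lights up only when enzymes cleave it. People read the brightness as a sign of how poorly a pump expels the dye. But colonising the animal with microbes possibly increases those enzymes, so a bright organoid may have perfectly good pumps.

Now take bacteria engineered to make an easily assayed enzyme whenever a promoter fires. Add an oxidant, and the assay can understate the response, probably because the oxidant harms the enzyme or its production. One reading goes up and one goes down, but both treatments seem to have tampered with the messenger.

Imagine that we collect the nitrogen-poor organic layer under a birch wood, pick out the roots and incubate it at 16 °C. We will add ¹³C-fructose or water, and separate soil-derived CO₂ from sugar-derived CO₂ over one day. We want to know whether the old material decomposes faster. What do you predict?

Ask who carries the message. We learn about decomposition through respiration, just as we learned about the pump and promoter through enzymes, and we are handing the respiring cells a new food. They may burn that instead, while taking old material apart for its nitrogen. I would suspect a fall in soil-derived CO₂, and a tempting but unsafe story about sugar preserving humus.

Analogy can't establish that direction. It comes from spruce soil, where glucose can suppress native respiration and yet raise gross nitrogen mineralisation severalfold. To find out for birch, run ¹⁵N pool dilution in matching jars. Add labelled ammonium at 3 mg N per kg, measure its pool and enrichment at 0, 4 and 24 hours, and calculate how quickly unlabelled ammonium arrives. If that rate rises while native CO₂ falls, report that the fluxes have decoupled, and withhold any claim that decomposition slowed.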